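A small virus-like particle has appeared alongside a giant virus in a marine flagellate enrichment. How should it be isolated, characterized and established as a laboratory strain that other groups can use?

Treat it as a candidate virophage, and aim for three separate stocks: a clean host, the giant virus alone and the small particle alone. First preserve the original enrichment at 4 °C and frozen with cryoprotectant. Examine it by negative-stain electron microscopy and sequence the nuclease-treated particle fraction, which gives you qPCR assays for both viruses. An icosahedral particle of about 50 to 80 nm with a DNA genome of roughly 15 to 30 kb would fit.

Clone the flagellate by single-cell picking or dilution, identify it by 18S sequencing, and screen it for integrated virophages, which can reactivate during infection. Purify the giant virus through three rounds of endpoint dilution, keeping lysates that test negative for the small one. Recover the small particle through 0.2 and then 0.1 µm filters, and take it through three endpoint dilutions on host plus clean helper. Score wells by qPCR, since it may cause no visible effect. If filtration loses too much, try an iodixanol or caesium chloride gradient.

Next, compare host alone, host with each virus, and host with both, sampling daily for about a week. A virophage should multiply only with the helper. Include a bacteria-only culture, because a phage of the food bacteria is the main alternative, while growth with the flagellate alone suggests an independent virus. Measure host survival and infectious helper yield, and look in thin sections for particles in the virus factory. If it won't grow with your purified helper, try other helper and host clones from the enrichment.

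Finish the genome, resolve its ends, and place it phylogenetically using the major capsid protein, packaging ATPase and protease. Then make low-passage master and working stocks, keeping the host in liquid nitrogen and the viruses at both 4 °C and -80, and prove that they revive. Free mavirus-like particles may not survive freezing, so if yours is one, try banking it integrated in the host. Add it without helper to a host lacking inducible virophages, allow a week, then clone and cryopreserve qPCR-positive cells. Check that a thawed clone releases it on helper infection, and expect to need one low-dose amplification round.

Deposit the sequences in GenBank and all three partners, plus any carrier clone, with a collection willing to take them, along with the protocol and collection permits. Having another lab recover the system from your instructions is the best final test.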